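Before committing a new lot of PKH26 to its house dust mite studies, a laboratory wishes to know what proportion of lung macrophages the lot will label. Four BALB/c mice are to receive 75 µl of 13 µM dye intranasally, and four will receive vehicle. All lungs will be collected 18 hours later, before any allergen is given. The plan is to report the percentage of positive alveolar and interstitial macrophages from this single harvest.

These lungs are collected before any challenge, and starting efficiency is the only quantity sought. Together, those facts determine how much validation is needed.

A larger design is required when the dye is used to infer residency through allergic inflammation. In BALB/c mice exposed to dust mite over two weeks, cells gated as CD11b-positive dendritic cells acquire a temporary signal in the challenge week, whereas monocytes and granulocytes remain essentially negative. Such experiments call for sampling in that week, with saline and dye-free controls. A signal that arises later, however, cannot alter the proportion of macrophages labeled at 18 hours. The ordinary procedure is sufficient here.

1. Prepare single-cell suspensions from all lungs in the same way, and stain them with the same antibody panel.

2. Select live, single leukocytes and identify alveolar and interstitial macrophages by their markers. Dendritic cells overlap with interstitial macrophages in CD11c, CD11b and MHCII, and retaining CD68-high cells is a serviceable way to separate the macrophages.

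3. Place the PKH26 threshold for each compartment using the corresponding cells from vehicle-treated mice. This allows for the macrophages' natural fluorescence.

4. For each animal and compartment, calculate efficiency as 100 × positive macrophages ÷ all macrophages in that gate. Record the counts as well.

5. Summarize the two compartments separately, showing the variation among animals.

At this dose and interval, approximately four fifths of the cells in each gate should be positive. Students sometimes expect a dye delivered through the airway to mark only alveolar cells, but substantial interstitial labeling is normal and gives no grounds for rejecting the lot.

Challenge-week groups would contribute nothing to this estimate. The laboratory should carry out the single harvest as designed and report the two percentages as its starting labeling efficiencies.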